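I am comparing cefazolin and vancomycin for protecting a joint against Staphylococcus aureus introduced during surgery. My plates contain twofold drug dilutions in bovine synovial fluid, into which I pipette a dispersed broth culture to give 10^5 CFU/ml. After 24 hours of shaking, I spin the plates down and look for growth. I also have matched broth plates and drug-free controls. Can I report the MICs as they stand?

The usual reading is the lowest concentration without growth, and that is right here. Dosing time needs calibrating when you model established infection, where S. aureus grows untreated into 5–30 µm aggregates by about 6 hours and visible clumps by about 9. Those sizes may respond differently, so both need testing. Your cells enter the drug already dispersed, as suits prophylaxis, so there are no preformed aggregates to size. Report the synovial and broth MICs together. Findings in synovial fluid vary among labs, so confirm yours with a routine repeat.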